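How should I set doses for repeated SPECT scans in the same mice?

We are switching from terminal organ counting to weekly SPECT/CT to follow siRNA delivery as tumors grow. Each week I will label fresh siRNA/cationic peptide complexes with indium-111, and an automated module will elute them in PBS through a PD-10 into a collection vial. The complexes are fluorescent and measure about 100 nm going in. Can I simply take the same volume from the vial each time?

**Best answer:** Filter each week's collected product through a sterile 0.22 µm PVDF membrane before calculating any dose. Your module exposes the complexes to the same resin and salt as a hand-run column, and that can produce aggregates a micron or so wide. Drawing directly from the vial could give you lung signal that you mistake for a change in the disease.

Plan on about 80% getting through, but assay every filtrate against a standard curve made from your complexes. Then inject a volume equal to the per-kilogram dose times that day's body mass, divided by the assayed concentration. Make sure it is within your protocol's limit and active enough to image. Keep doing radio-TLC, although aggregated batches can pass it.

This has little validation across carriers, so run the module once with stable indium. Compare sizes before the column, after it and after filtering, aiming for a lone peak with polydispersity under about 0.3. Check on agarose that siRNA stays bound unless you add heparin. Don't use this filter if your main population approaches 200 nm.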